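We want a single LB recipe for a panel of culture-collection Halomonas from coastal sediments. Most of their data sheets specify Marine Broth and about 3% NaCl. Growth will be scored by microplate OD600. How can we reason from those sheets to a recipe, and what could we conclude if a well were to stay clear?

The natural first attempt is to copy each sheet's NaCl into LB.

1. That figure describes growth in the original medium. Copying it assumes that a strain's NaCl need is independent of the base medium.
2. The assumption is unreliable. About a fifth of Halomonas fail in LB made this way, mainly those listed at 5% or below.
3. If an indispensable nutrient were absent, NaCl could not supply it. Yet raising only NaCl to 8% restores growth in roughly three quarters of the low-salt failures. Those strains therefore need more NaCl in LB, although why is unknown.
4. The working concentrations come from experience rather than theory. LB at 8% suits about four fifths of strains, and a 2% fallback brings coverage to roughly 95%.
5. Since 8% means 80 g per litre, the NaCl to add per litre is 80 g minus whatever the powder supplies.

Thus a clear well alone establishes no nutrient requirement. Start the panel at 8%, wait up to 14 days from frozen stock, and retry poor growers at 2%.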